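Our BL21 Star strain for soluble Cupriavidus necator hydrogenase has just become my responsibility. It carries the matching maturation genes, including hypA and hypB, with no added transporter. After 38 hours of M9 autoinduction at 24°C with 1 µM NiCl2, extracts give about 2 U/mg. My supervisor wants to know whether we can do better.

Most people would jump to 100 µM nickel, but here 1 µM should suffice, and 25–100 µM leaves activity unchanged or lower. Adding the permease HoxN1 is more promising, since it can double or triple activity. Still, outcomes vary by lab without a known explanation, and the IPTG-induced regulatory enzyme can profit from 100 µM even with a permease. I will therefore check 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, with and without HoxN1, log growth, and settle on the lowest dose at which U/mg peaks.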